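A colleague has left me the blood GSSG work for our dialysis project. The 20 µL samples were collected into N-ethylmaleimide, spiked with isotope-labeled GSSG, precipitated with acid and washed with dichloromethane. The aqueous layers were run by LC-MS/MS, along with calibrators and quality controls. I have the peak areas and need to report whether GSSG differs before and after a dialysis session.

Solvent washes can slow glutathione reductase, so they matter when GSSG is inferred from that enzyme's cycling rate. If extract forms a large share of such a reaction, dichloromethane takes away about half the signal, probably through solvent left dissolved in the water. In that case I would want three five-volume octanol extractions instead.

These samples, however, went through a column into a mass spectrometer. My numbers are peak areas, and no reductase took part in producing them. There is nothing here for that inhibition to act on. The dichloromethane wash can stay, and I have no reason to repeat the preparation or apply a twofold correction.

I'll proceed normally by inspecting the integrations, dividing each GSSG area by its labeled internal standard area, and converting the ratios with the calibration curve. I'll confirm that blanks are clean, quality controls pass and samples lie within the calibrated range. After accounting for dilution, I'll normalize to hemoglobin, since dialysis removes fluid, and report the paired differences with a confidence interval.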